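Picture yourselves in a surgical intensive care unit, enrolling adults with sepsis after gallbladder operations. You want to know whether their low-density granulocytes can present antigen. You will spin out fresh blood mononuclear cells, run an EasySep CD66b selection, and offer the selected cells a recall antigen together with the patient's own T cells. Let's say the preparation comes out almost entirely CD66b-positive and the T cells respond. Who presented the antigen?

You can't tell yet. In adult surgical sepsis, that selection collects CD66b-low monocytic cells along with CD66b-high granulocytic cells, and your purity figure counts both. So stain the product for CD14 too, plot it against CD66b, and count the live CD14-positive cells, however dim their CD66b. Monocytes present antigen, so even a modest share matters. If you find one, credit the response to the mixture. To pin it on granulocytes, first try depleting CD14-positive cells before selection. Recheck composition, recovery and activation, and then repeat the assay.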